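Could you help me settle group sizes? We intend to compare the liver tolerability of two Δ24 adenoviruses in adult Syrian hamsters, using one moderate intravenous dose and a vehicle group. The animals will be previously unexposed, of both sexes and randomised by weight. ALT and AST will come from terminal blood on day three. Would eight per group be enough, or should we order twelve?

Before counting animals, look at when you observe them, which is only once. Replication sharpens an estimate for the moment sampled, but no amount of it recovers an effect that has already ended.

In mice, these viruses can injure the liver on two schedules. An early enzyme rise accompanies the death of liver macrophages, probably caused by incoming capsids, and can vanish within two days. A later, sometimes severe rise is linked to viral gene expression. If hamsters behave similarly, twelve per group could simply make you more confident that a harmful vector matches vehicle.

That is only a suspicion in hamsters, and even the mouse results vary between labs. Test it with a small pilot covering 6, 12, 24, 48 and 72 hours, staggering animals to respect blood volume limits. Measure ALT, AST and LDH against vehicle. Budget for two bleeds in the main experiment, provisionally at 12 and 48–72 hours, since neither can establish safety alone. Then use the pilot's variance to calculate the group size at each time, allowing for Tukey's comparisons between groups, and order the larger number.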